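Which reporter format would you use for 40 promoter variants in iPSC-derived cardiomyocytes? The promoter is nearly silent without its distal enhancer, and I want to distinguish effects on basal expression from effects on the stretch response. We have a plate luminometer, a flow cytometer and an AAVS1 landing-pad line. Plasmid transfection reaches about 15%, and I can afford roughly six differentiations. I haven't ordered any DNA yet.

I'd use a pooled, barcoded reporter library in your AAVS1 landing pad, read by amplicon sequencing. All 40 variants then share each differentiation and stretch membrane, and integrating in iPSCs sidesteps the poor transfection.

Put the distal enhancer in every construct, followed by the promoter variant and GFP, with 10 to 20 barcodes per variant in the 3′ UTR. Include wild type, enhancerless and dead-promoter controls, plus a known stretch-responsive promoter such as NPPB. Aim for at least 100 independent integrants per variant.

Before ordering everything, spend one differentiation confirming that the wild-type construct is expressed and responds to stretch, since AAVS1 transgenes can silence during differentiation. Try 10% stretch at 1 Hz for 6 and 24 hours, checking reporter RNA and endogenous NPPB by qPCR. Include both the enhancer core and a version with a few kilobases of native flanks, since a barely sufficient enhancer could make a variant seem to abolish both basal and stretch activity. Flanks may not matter at your locus, so build on whichever behaves more like the endogenous gene.

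Use four differentiations for the screen, splitting each between static and stretched membranes. Static RNA/DNA barcode ratios give basal activity, and the variant-by-stretch interaction, with differentiation as a block, gives the change in response. Keep the last differentiation for validating hits individually.

If sequencing is impractical or the locus silences, use transient NanoLuc with a firefly normaliser. Luminescence copes well with 15% transfection, but you'd need about 240 stretch-compatible wells per differentiation for triplicates. I'd keep flow for checking cardiomyocyte purity and silencing, because stable GFP blunts short responses.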